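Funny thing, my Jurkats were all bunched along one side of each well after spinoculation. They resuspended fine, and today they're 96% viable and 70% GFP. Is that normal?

Yes, that's normal, and 96% viability with 70% GFP is a good transduction. In a spinning plate, the force points outwards from the rotor axis, so it isn't quite perpendicular to the bottom of most wells. Jurkats don't attach, so they slide to one edge and collect in a crescent, often most obviously in the outer wells.

There's nothing to fix. Next time, keep the same settings and gently resuspend the cells after the spin, as you did. It would only be worth checking that the carriers swing freely if you began to see large differences between replicate wells.

From here, you can carry on as planned:

- Keep the cells between about 100,000 and 1 million per mL, splitting every two or three days.
- If today's reading was within 48 hours or so of transduction, measure again after about a week, since carried-over GFP protein and unintegrated vector can contribute early signal.
- Sort or select if you need a uniformly positive population, and freeze a few vials once they've expanded.

At 70% positive, a fair share of the cells will carry more than one copy. That's fine for most purposes, but if you need mostly single integrations or want to calculate a titre, use a vector dilution that gives about 5 to 20% positive cells.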